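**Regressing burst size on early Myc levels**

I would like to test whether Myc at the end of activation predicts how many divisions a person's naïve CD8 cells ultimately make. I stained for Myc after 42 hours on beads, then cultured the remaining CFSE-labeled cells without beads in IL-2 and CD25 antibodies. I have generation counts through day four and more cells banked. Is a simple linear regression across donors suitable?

The standard move is to shut off IL-2 and read the eventual plateau, but the starved cells are dying just when you need to measure them. Your regression would have an unreliable outcome variable, which could bury a real relationship.

Thaw more cells and change the medium used after bead removal and two washes. It should contain basiliximab at 1 µg/mL, anti-IL-2 clone MQ1-17H12 at 5 µg/mL, and also IL-2 at 31.6 U/mL. Surprisingly, this roughly threefold excess over neutralizing capacity keeps more cells alive while barely altering either division or Myc decay.

Take absolute live counts at baseline and on four successive days. With N_i cells in generation i, mean division is Σ(i × N_i/2^i)/Σ(N_i/2^i). Regress each donor's maximum on their 42-hour Myc level, and inspect the residuals as usual.

Only one lab's work underlies these concentrations, so include unsupplemented antibody wells and medium controls. The denominator above should stay higher with the supplement, while Myc and well-sampled means track the antibody wells. If the means climb higher, back off the IL-2.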